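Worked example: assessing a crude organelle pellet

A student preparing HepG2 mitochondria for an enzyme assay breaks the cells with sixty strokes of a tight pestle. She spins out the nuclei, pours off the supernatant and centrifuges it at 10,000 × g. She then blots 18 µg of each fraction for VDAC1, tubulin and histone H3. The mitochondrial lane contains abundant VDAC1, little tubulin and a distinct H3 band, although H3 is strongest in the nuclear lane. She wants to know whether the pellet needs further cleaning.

Patterns like this arise when vigorous homogenization ruptures nuclei, or when pouring dislodges part of the first pellet. Nuclear material then sediments with the mitochondria.

Before acting on a marker band, consider whether the protein could belong in that fraction. The question matters for c-Jun and Jun-D, which reside in the mitochondria of some human cells, HepG2 among them, and can make a clean sample appear dirty. This student probed for H3, a structural protein of nuclear chromatin. Her band therefore has its ordinary meaning, and the pellet is contaminated.

She should repeat the preparation with fewer strokes and clear the homogenate at about 720 × g for 7 minutes. She should then pipette off only the upper 70% of the supernatant and spin it at 10,000 × g for 12 minutes. If H3 persists, a second low-speed spin is appropriate. The material is acceptable once a long exposure shows little or no mitochondrial H3 beside a strong nuclear signal, with VDAC1 still enriched and tubulin still weak.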